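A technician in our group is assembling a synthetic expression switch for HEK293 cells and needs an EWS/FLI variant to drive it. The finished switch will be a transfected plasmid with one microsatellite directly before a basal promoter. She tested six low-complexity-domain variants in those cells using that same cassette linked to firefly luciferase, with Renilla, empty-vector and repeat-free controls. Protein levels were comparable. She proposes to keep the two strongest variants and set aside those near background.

Her selection is sound. An isolated repeat becomes misleading when it is used to judge what a mutant can do at natural promoters, where an apparently dead EWS domain may still work. Her finished switch uses the very cassette she assayed, in the same cells, so activity that needs native flanking DNA would be of no use to her. No additional reporter is needed. She should rank the variants by firefly/Renilla relative to empty vector, confirm that induction falls without the repeat, and proceed with the best two.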